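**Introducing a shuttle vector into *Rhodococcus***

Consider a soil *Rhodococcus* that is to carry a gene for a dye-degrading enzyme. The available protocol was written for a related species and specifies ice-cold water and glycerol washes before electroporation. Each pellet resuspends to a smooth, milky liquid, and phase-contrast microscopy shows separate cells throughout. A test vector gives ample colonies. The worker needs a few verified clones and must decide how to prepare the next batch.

The customary approach is to adopt a relative's cold protocol unchanged, and its flaw is that kinship does not guarantee the same behavior during washing. Some soil actinomycetes aggregate heavily in the cold, which probably restricts their contact with DNA and makes the pulse uneven. Where lasting aggregates accompany poor yields, room-temperature washes should be compared with cold ones on a divided culture before any electrical setting is altered. That advice rests on narrow evidence and is not a rule for all actinomycetes.

In the present example, the cells remain separate throughout washing and the test vector transforms them readily. The borrowed protocol therefore suits this strain, and the cold washes should be retained.

The worker chills and harvests the culture, washes it as before, and pulses the cells with the new construct at the existing settings. After recovery in nonselective broth, the cells are spread on selective agar. An aliquot pulsed without DNA should produce no colonies. Several resistant colonies are then restreaked and confirmed by PCR before their enzyme activity is assayed.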